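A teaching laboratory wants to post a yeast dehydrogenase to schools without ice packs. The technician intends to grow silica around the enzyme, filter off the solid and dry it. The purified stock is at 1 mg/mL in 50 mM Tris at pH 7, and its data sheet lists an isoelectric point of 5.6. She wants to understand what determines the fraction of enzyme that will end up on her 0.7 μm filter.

An isoelectric point of 5.6 means that this enzyme is negatively charged at pH 7. Growing silica is negative too.

To stay on the filter, enzyme must first associate with silica, and those particles must then form large aggregates. Like charges probably hinder this process, so the yield in Tris can be practically zero. Attaching a basic domain is no dependable cure. Magnesium may bring down more solid without bringing down much enzyme.

The medium should therefore be chosen by following the protein. Whatever enzyme escapes the solid remains in the liquids, which gives:

Capture = 1 − (protein mass in supernatant and wash)/(input mass).

Start by replacing Tris completely with additive-free 50 mM glycine at pH 7.4, watching for pH drift. Capture can then approach one, although this choice rests on limited experience and an unproven mechanism.

Check it against Tris and Tris with 20 mM calcium chloride, using 1 mL reactions and enzyme-free blanks. Add prehydrolysed tetraethyl orthosilicate at 1:50, wait an hour, centrifuge at 14,500 × g and wash with water. Assay the liquids and scale up whichever captures most.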